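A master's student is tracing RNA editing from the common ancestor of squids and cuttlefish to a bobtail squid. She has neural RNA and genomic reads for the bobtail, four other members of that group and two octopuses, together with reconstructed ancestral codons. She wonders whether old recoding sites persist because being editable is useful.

**1. Should she exclude edits that recover an earlier amino acid?**

No. Useful editing needs both variants to be tolerated, so an earlier G is no evidence of mere compensation.

**2. What should she calculate instead?**

She needs the fewest substitutions expected if each site simply prefers one base. Leaving the bobtail out of site selection, she requires editing in two species, at least one within the group. She counts recoding and synonymous sites averaging over 10% (N, S) and under 5% (Nw, Sw). Taking weak sites to prefer A, and strong unwanted editing to be purged at least equally, gives a ceiling of NA = S × Nw/Sw preferring A. The minimum is NA × RN + (N − NA) × RS, with RN and RS the path's background nonsynonymous and synonymous A-to-G rates. She compares the bobtail's count with simulations of this expectation.

**3. Would a significant shortfall settle the matter?**

It would support adaptation for the strong, shared sites as a set. However, laboratories have unreconciled results, so she should alter the sampled species and the ancestral editing requirement in separate reruns.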